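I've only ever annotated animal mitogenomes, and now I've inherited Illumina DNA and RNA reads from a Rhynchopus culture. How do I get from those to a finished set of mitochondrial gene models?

Work from the transcripts back to the DNA. Rhynchopus genes are split into modules across many small circular chromosomes, and their RNAs are trans-spliced and edited, so MITOS will not work.

1. Trim with fastp, then assemble RNA with Trinity and DNA with SPAdes, keeping short contigs.
2. Find transcripts by TBLASTN with published diplonemid proteins (genetic code 4), using HMMER for divergent genes and BLASTN for rRNAs.
3. Locate modules by aligning transcripts to DNA contigs (BLASTN, word size 7, masking off). Heavily edited module ends can fail to align and mimic missing mini-modules, so at short gaps, first extend both neighbours into their genomic flanks, allowing A-to-G and C-to-T changes from DNA to cDNA. Then search raw reads for pieces still missing.
4. Map both read sets back to verify junctions and edits, using an editing-tolerant aligner for RNA. Expect added Us at some joins and clustered substitutions.
5. Record each mature transcript, its ordered modules and its edits.

Learn on the well-conserved cox1. A model is finished when every transcript base is explained.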